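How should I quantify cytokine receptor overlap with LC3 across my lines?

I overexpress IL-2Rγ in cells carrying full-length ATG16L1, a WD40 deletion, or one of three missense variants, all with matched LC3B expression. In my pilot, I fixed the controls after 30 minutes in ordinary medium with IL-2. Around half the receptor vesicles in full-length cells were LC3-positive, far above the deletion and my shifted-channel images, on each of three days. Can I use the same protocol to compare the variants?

Yes, keep the protocol as it is.

Ligand-only stimulation causes trouble when a receptor spends so little time with LC3 that even full-length cells sit near background. That is the probable explanation for the poor overlap of IL-10RB after IL-10, and there you would pretreat with bafilomycin A1 to reveal both the overlap and its WD40 dependence.

Your pilot rules that problem out. About half the vesicles are already positive in full-length cells, and the deletion is reproducibly lower. Overexpressed IL-2Rγ can overlap with LC3 without any drug, and you have the range you need. Adding bafilomycin would alter trafficking and pile up ordinary autophagosomes for no clear gain.

Here is how to run the comparison.

1. Plate the three variants alongside both controls in every experiment, and confirm that receptor and ATG16L1 levels are comparable.
2. If your pilot included surface labelling, repeat it on ice in the same way. Then add warm medium with the same IL-2 concentration for 30 minutes.
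3. Fix all lines together. For LC3 antibody staining, use 100% methanol at −20°C for five minutes.
4. Acquire images with identical settings, and apply one set of detection thresholds without knowing the genotypes.
5. For every cell, divide the number of LC3-positive receptor vesicles by the total number of receptor vesicles. Show the totals as well, so that a change in uptake is not mistaken for a change in delivery.
6. Keep using the shifted channel to estimate chance overlap.
7. Average the cells within each experiment and calculate (variant − deletion)/(full-length − deletion). A value near one resembles full-length protein, and a value near zero resembles the deletion.

Use independent experiments as your replicates, and do not rank variants from a run in which the controls fail to separate. Describe the result as colocalisation, since these images cannot establish which membrane carries the lipidated LC3.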